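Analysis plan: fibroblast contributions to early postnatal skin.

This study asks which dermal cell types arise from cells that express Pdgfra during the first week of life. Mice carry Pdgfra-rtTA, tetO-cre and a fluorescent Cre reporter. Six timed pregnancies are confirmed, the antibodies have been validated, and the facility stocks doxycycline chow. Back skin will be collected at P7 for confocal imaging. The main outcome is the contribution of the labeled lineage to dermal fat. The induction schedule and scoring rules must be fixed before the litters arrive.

Induction will begin with direct dosing of the pups. Newborns do not eat pellets, and milk probably carries too little doxycycline, so maternal feeding alone could leave much of the lineage unmarked and understate its contribution to fat. Injecting the dam would still rely on milk.

1. Dams will receive ordinary food throughout pregnancy, because embryonic induction can capture additional lineages.

2. At P0, each pup will be weighed and given one intraperitoneal injection of doxycycline at 100 mg/kg.

3. The volume in µL will equal dose (mg/kg) × weight (g) ÷ concentration (mg/mL). With a 10 mg/mL solution in sterile saline, a 1.4 g pup receives 14 µL. We will use a 30-gauge or finer needle and record any leakage.

4. Dams will receive 625 mg/kg doxycycline chow from P0 to P7. Labeling will therefore be interpreted as reflecting driver activity across the whole week.

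5. The first litters will serve as a pilot comparing this regimen with chow alone. The reported advantage of injection is unquantified and comes from lung, and maternal dosing may prove sufficient for skin.

6. Undosed pups of the same genotype will define background. We will investigate anything more than rare labeled cells before continuing.

7. Efficiency will be calculated for each animal as cells positive for both PDGFRα and the reporter, divided by all PDGFRα-positive cells.

8. Fate will be calculated separately as labeled cells bearing each differentiation marker, divided by all labeled cells. Sparse and thorough labeling can give identical fate proportions, so these cannot establish efficiency.

9. Contribution to fat will be the fraction of dermal adipocytes carrying the reporter, and will always be presented alongside efficiency.

10. If coverage is poor, we will review injection technique and then pilot repeat doses before concluding that the contribution is small.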